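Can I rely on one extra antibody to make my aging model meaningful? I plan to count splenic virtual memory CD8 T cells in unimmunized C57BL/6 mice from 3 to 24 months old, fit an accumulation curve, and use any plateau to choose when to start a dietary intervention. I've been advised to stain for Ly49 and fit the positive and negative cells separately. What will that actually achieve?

You can rely on it to separate two populations that age differently. Ly49− virtual memory cells keep gaining in frequency, whereas Ly49+ CD44hi CD122hi cells crest in middle age and then fall. Their sum can therefore level off while the Ly49− cells are still climbing. The stain won't establish that the positive cells are suppressive or form their own lineage, but your curves need neither claim.

Findings vary between labs, so measure the effect on your decision with a pilot. Use a few mice per age, and more past 20 months, when animals vary widely. Give clone 14B11 its own channel and record the positive share, f, of each mouse's CD44hi CD122hi CD49dlo CD8 T cells. Multiply the gate frequency by (1 − f) for the Ly49− frequency, and calculate cells per spleen as well.

Then fit the curve with and without the Ly49+ cells. If its shape and your starting age hold steady, use the pooled curve. If either shifts materially, report both fractions and the total at every age, and time the diet by the fraction you hope to influence.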